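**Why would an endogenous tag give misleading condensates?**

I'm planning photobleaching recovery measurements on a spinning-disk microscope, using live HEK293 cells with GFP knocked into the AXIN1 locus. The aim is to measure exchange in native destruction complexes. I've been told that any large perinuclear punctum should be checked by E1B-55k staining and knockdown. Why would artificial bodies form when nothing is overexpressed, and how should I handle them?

They form because the cell line supplies the cause. HEK293 cells permanently express adenoviral E1B-55k, which draws endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies, generally one to a cell. It is a change in location: depleting E1B-55k scatters the proteins without much reducing AXIN1, DVL2 or tankyrase levels. Avoiding overexpression therefore doesn't protect you.

Why they collect at that site is less settled. E1B-55k may enlarge a native centrosomal assembly. Similar bodies can overlap centrosomes, and weakly induced AXIN1 takes up a similar position in induced pluripotent stem cells, so don't dismiss a punctum on location alone.

The effect is established for untagged proteins in fixed cells, so treat your live knock-in as possibly affected. Reports also vary from lab to lab, with some showing largely diffuse signal. Check your clone this way:

1. Fix a sister dish with 4% paraformaldehyde for 15 minutes, then permeabilize with 0.1% Triton X-100 for another 15.
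2. Label E1B-55k (2A6, 1:50) and tankyrase (H-350, 1:50) for an hour, then apply secondaries (1:500) for an hour, leaving the green channel free. Work at room temperature in PBS containing 4% BSA.
3. Acquire 63x Z-stacks, for which wide-field is enough. Score bodies and their overlap with E1B-55k and GFP in about 100 cells.
4. Test dependence, which overlap can't show, with 40 nM E1B-55k siRNA versus control siRNA. Refresh the medium at 24 hours.
5. At 72 hours, immunoblot for depletion, recount the bodies and repeat the photobleaching in parallel dishes.
6. Make the same recovery measurement in an unrelated line without E1B-55k. You need this comparison even for puncta that lack E1B-55k or survive knockdown.

If your clone follows untagged HEK293, the big spheres will stain for E1B-55k and only about a quarter will outlast knockdown. With that outcome, report their recovery curves as exchange in E1B-55k-dependent bodies, and take the native exchange rate from the unrelated line.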